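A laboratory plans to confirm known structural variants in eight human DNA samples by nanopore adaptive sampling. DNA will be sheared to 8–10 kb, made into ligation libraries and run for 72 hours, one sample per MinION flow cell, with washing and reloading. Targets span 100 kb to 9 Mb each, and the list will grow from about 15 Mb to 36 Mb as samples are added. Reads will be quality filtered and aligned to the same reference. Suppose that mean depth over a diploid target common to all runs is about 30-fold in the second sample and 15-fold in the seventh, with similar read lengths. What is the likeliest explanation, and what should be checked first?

In adaptive sampling, a pore reads the first few hundred bases of each molecule, then either continues or ejects it. Depth at a target therefore depends mainly on how many molecules the flow cell samples and how long the accepted reads are. Targets compete only to the extent that reading them takes pore time away from screening other molecules.

Could the longer target list have halved the depth? Going from 15 to 36 Mb raises the targeted fraction from about 0.5% to 1.2% of the genome, so around 99% of molecules are rejected in either case. Allowing roughly 20 seconds for an accepted read and 2 seconds to capture and reject another, the average time per molecule rises by only 5 to 10%. That might turn 30-fold into about 28-fold, but it cannot account for 15-fold. The locus is diploid in both samples and read lengths are similar, so copy number and fragment size do not explain it either.

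The likeliest explanation is lower throughput in the seventh run, caused by fewer active pores, faster pore loss or poor occupancy from an underloaded or poorly ligated library. First compare the run reports for total read count, including rejected reads, starting pore count, occupancy, recovery after washes and the fraction passing the quality filter. About half as many usable reads, with off-target depth reduced in proportion, would confirm it. Further library on a fresh flow cell would make up the depth.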